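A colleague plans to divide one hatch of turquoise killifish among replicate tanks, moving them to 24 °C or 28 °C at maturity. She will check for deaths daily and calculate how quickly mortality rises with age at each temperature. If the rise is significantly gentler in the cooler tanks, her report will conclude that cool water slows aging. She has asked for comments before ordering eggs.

The conclusion needs another hatch. In genetically diverse female mice, rapamycin or caloric restriction can give matching survival benefits in differently kept cohorts while dividing them very differently between Gompertz slope and baseline hazard, even when one division is highly significant. Whether killifish behave likewise is unknown, so she should check.

She should report survival curves and a tank-clustered hazard ratio, repeat independently from the same starting age, and directly compare temperature's slope and baseline effects between hatches. Slower aging can be claimed for rearing conditions where the flattening recurs. I recommend ordering eggs for both runs.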